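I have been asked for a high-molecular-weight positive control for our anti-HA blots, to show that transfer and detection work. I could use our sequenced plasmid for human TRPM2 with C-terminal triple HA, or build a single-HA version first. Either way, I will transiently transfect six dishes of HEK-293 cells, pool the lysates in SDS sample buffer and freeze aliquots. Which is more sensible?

Variable transfection is the obvious objection, but pooling makes every aliquot alike.

What catches my eye is a sizeable tag beside a working domain, where it could upset normal contacts. A tag can inactivate a small secreted fungal protein that still reaches its destination, though nobody knows why its relative is spared. Human TRPM2 is vulnerable too: three HA copies nearly eliminate H2O2 responses and depress ADP-ribose currents despite surface expression. For recordings, I would stop translation right after one copy and recover most of the function.

That defect can mislead me only if my answer depends on the channel opening. This protein will be denatured, and need only run at the expected size and bind anti-HA, which the triple-tagged version does. I will transfect the plasmid we already have and aliquot the lysate.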